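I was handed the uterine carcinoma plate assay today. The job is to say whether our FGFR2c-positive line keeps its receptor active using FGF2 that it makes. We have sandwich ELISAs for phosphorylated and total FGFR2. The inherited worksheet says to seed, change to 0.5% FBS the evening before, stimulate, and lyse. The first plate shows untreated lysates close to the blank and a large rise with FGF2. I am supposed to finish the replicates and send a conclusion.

The evening medium change bothers me. If these cells need serum to make FGF2, the worksheet removes the ligand before I measure its effect. Added FGF2 would still work, and more replicates would only repeat the false negative. That holds for lysates just as it does for imaging. My main arm has to stay in 10% FBS, and I need to measure the ligand too.

I'll grow the cells in full serum for about 48 hours, to 60–70% confluence, wash, and feed with either 10% or 0.5% FBS for 16 hours. Each arm gets four treatments for the last 30 minutes: vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, and FGF2 plus infigratinib. Heparan sulfate goes into all of them at 5 µg/mL.

Then I'll lyse on ice with protease and phosphatase inhibitors, load equal protein, and divide phosphorylated by total FGFR2. Sister wells from both arms, given no ligand, will be fixed and stained for FGF2.

High, inhibitor-sensitive basal signal together with cellular FGF2 would fit a loop, even if extra FGF2 adds little. If starvation lowers both and added ligand restores phosphorylation, I'll suspect the worksheet hid it. If FGF2 holds steady, I can believe the starved result and keep that cleaner condition.

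A positive in full serum could still come from the serum. I'll check whether it survives a wash and 30 minutes in low serum. To identify the ligand, I'll compare neutralizing anti-FGF2 with matched IgG overnight, starting at 25 µg/mL and titrating, since that dose is borrowed from organoid growth work. FGF2 knockdown will tell me whether the cells are the source.

I shouldn't presume the answer. The evidence for masking is slim, and labs working on other cell types see FGF signaling continue without serum. My conclusion waits until I have ligand and phosphorylation from both arms.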